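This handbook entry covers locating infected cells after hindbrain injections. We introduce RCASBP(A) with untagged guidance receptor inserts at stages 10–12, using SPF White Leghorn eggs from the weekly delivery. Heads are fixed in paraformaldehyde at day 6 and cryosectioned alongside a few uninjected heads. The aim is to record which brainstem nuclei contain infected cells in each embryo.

1. Detect the subgroup A envelope. Gag staining misleads because endogenous subgroup E proviruses commonly produce clone-like p19/p27 patches, even in SPF embryos.
2. Apply chicken anti-A serum overnight at 4°C, initially at 1:5000, then fluorescent anti-IgY. Without serum, use an A-specific gp85 in situ probe.
3. Validate on infected, uninjected and secondary-only slides, because evidence for the serum is limited. Uninjected Gag-positive tissue should remain unlabeled.
4. Record only envelope-positive cells, even when uninjected heads lack Gag. Flockmates differ, so one embryo cannot clear another.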